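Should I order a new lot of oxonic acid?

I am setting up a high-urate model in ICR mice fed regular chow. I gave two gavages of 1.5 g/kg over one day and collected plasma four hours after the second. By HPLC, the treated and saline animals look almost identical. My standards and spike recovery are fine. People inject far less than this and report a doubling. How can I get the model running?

The telling detail is that you dosed by mouth while taking your expectation from injections. In chow-fed ICR mice, one to three days of your schedule can leave four-hour urate around control values, probably because some uricase stays active. Your result is therefore no reason by itself to replace the bottle.

Try including 1.5 g/kg inosine in every gavage. Plan on roughly 120 µM, which is merely low-normal for a person. Run a small trial with saline, oxonic acid, inosine and both together, and take blood at about one, two, four and eight hours. Your single time point could have missed a brief early rise. In later experiments, compare the combination against oxonic acid alone, and keep the inosine group to reveal that compound's own effects.

If you would rather avoid a precursor, seven daily oral doses of potassium oxonate at 250 mg/kg can raise urate in male Kunming mice. You would need to establish the size and timing of the rise and check for kidney damage.

The evidence is limited and labs disagree, so verify either option in your animals.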